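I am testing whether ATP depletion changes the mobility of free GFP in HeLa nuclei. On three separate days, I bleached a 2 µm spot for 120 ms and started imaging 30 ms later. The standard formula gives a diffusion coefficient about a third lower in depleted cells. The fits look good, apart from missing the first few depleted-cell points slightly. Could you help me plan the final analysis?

That slight early miss matters. It could reflect diffusion during bleaching, or a few percent of slow GFP pulling your estimate down although the fast coefficient is unchanged. Labs disagree about whether this pool exists, so check as follows.

1. Simulate the 120 ms exposure and 30 ms gap within the measured nuclei.
2. Fit a single component per condition, and average the residuals.
3. Retain an added slow component only if it removes a mismatch repeated across days.
4. Report fast D and slow fraction as separate comparisons, bootstrapping by day.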